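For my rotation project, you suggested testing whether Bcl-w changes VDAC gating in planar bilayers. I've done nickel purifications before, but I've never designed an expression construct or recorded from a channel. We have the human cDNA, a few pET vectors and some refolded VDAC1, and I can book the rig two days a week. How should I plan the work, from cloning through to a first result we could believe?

Build the project around full-length Bcl-w. Removing the C-terminal anchor eases purification but risks a false negative, since Bcl-xL can need its anchor to regulate a channel. Relatives differ and Bcl-w's requirement is uncertain, so make a version lacking roughly the last 20 residues only for comparison. Start cloning and learning the rig together, because reliable VDAC recordings will probably take longest.

In weeks one to three, clone both into pET28 with a cleavable N-terminal His tag. Include a stop codon and sequence the inserts. Express in BL21(DE3) with 0.3 mM IPTG overnight at 18 °C, then do nickel purification, tag cleavage and gel filtration without detergent. Check intact mass, because tails can be clipped in E. coli with little change on a gel. If the protein is clipped or insoluble, try refolding from inclusion bodies. Confirm folding by BH3 peptide binding and, since folded protein can still be inactive on membranes, test inhibition of dye release from liposomes by Bax plus cBid. Save the column buffer for controls.

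Meanwhile, have an experienced user teach you to form DPhPC bilayers in 1 M KCl, 5 mM HEPES, pH 7.4. Add tiny amounts of VDAC1 until one channel inserts. Expect about 4 nS, with closure to roughly half that beyond ±30 mV. If your stock doesn't behave this way, replace it before proceeding.

From about week four, record steps from ±10 to ±60 mV before and after adding buffer, then 0.1 to 1 µM Bcl-w, on the same membrane. Compare open conductance and gating midpoint, for which multichannel membranes give better averages. Test each side, and test Bcl-w without VDAC, since Bcl-2 relatives can disturb bilayers themselves.

I'd believe a dose-dependent shift across at least five membranes and two preparations, absent with heat-denatured protein. Before accepting a negative result, try 150 mM KCl, as salt could hide an interaction.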